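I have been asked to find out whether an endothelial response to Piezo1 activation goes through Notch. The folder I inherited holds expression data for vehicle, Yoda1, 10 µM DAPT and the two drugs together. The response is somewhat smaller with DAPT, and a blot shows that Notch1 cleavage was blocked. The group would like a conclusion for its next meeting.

The blot tells me DAPT hit its target, but not what else it did. It can also take around 30% off Yoda1-evoked calcium entry, and a weaker stimulus could explain a loss this modest. Near-complete loss would worry me less.

First I need fura-2 traces under our exact doses and timing, since that estimate is thinly supported. I'll integrate the ratio above baseline over a fixed window including the plateau, subtract the corresponding wells without Yoda1, and calculate 1 − (inhibitor area / vehicle area). I mustn't deduct that from the expression loss, as the relationship may be nonlinear.

I also need a block that leaves calcium alone. I'll inhibit ADAM10 with 5 µM GI254023X, checking calcium, cleavage at 30 minutes and transcripts at two hours. If the response drops with calcium intact, the pathway is implicated. If it survives although cleavage is blocked, I'll suspect DAPT acted upstream. Naming Notch1 will require a knockdown, with its own calcium check.

For the meeting, I'll say that DAPT reduces the response and that reduced calcium entry could account for it.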